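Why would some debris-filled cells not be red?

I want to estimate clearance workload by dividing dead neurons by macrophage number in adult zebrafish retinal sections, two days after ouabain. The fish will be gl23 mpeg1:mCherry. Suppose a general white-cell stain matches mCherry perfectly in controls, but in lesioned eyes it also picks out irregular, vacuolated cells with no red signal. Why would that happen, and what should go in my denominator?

An mpeg1 reporter that labels every leukocyte in healthy retina can still miss macrophage-like cells soon after ouabain. Nobody knows why. They might be macrophages that express it late or turn it down, other leukocytes, or cells too faint to detect in thin sections. Leaving them out shrinks your denominator and raises the apparent workload, by an amount that isn't established.

Divide by all nuclei surrounded by L-plastin staining, with or without mCherry. Report dead neurons per leukocyte, and switch to "per macrophage" only insofar as morphology or a marker such as mfap4 warrants it.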